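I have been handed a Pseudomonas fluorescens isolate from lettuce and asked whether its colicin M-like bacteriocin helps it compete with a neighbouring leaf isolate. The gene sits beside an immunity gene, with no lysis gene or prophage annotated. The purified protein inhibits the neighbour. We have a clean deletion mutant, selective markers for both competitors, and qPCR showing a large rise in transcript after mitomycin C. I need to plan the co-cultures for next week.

My first thought is to add mitomycin C, but how would the protein get out? With no lysis gene, I could just be filling intact cells with it. Syringacin M seems to have this problem, and drying frees it, probably from dying producers. So I need to grow the strains together, dry them together and let the survivors regrow.

I will wash cultures to OD600 0.01 and mix the neighbour 1:1 with either producer or mutant. I will spot 5 µL onto 6 mm filter discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. After 16 hours at 28°C, the discs get 4 hours at room temperature in an empty dish, enclosed over saturated MgCl₂. They then go unrinsed onto fresh overlay plates at 28°C, and I count at hour 48.

My measure is log10(neighbour CFU with mutant / neighbour CFU with producer), since drying alone kills cells. I expect it to be positive after regrowth and near zero on undried controls.

I am borrowing from a single strain pair, so I should check that drying cuts my producer roughly 100-fold. If nothing happens, I will immunoblot cell-free washes for tagged protein.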